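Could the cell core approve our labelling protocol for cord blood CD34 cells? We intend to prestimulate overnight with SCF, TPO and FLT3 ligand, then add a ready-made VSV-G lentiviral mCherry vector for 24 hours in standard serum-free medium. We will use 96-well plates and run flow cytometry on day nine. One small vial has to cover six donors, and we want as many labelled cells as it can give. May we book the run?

Carried-over fluorescent protein can masquerade as transduction, but your day-nine reading leaves time for it to fade.

Before booking, consider that a scarce reagent must reach its targets through a fluid formulated for another purpose. A recipe that keeps cells healthy need not be one in which particles attach and enter efficiently. Any shortfall is easy to miss, because every well shares it.

In your protocol, that fluid is a watery stem cell medium. It could cost you labelled cells from all six donors, and leave you thinking that the vial was weak.

Our reason for suspicion comes from primary NK cells. Raising viscosity from about 0.8 to 3 centipoise (cP) improves their transduction by baboon-envelope (BaEV) lentiviral vectors some five- to eightfold, with no detectable harm, possibly through longer receptor contact. VSV-G vectors barely benefit in NK cells, where their receptor is scarce. Blood stem cells appear to benefit with either envelope, but the evidence is early, and we can't promise a particular gain.

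Please book a small pilot first. We will calibrate roughly 56 kDa methylcellulose from a 3% stock at 37°C, and set up donor-matched wells at final viscosities of 1.5, 3 and 6 cP beside your own medium, since overshooting may lose some of the benefit. Use a vector dose below saturation and skip commercial enhancers, which add nothing to thickening in NK cells. Wash at 24 hours. On day nine, measure viability, CD34 retention and the number of live mCherry cells, and adopt the best condition for the remaining donors.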